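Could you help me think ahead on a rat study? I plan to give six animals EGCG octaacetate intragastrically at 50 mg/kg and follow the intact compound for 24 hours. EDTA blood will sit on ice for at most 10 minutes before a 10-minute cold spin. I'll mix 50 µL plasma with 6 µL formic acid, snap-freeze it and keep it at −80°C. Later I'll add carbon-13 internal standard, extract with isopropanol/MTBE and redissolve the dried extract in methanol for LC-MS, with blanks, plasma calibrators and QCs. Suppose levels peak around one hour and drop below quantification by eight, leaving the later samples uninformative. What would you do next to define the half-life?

The detail that stands out is eight phenolic acetate esters in rat plasma, which is rich in carboxylesterase that EDTA does not inhibit. Could the drug keep disappearing while samples await extraction? That would require the enzyme to remain active, and 6 µL of formic acid in 50 µL of plasma is roughly 10% acid, assuming the concentrated reagent. This brings the pH to around 2, far below where these esterases work, and storage at −80°C suppresses the remaining chemistry. The earlier handling is short and cold, and any consistent fractional loss there would lower the concentrations without changing their log-linear slope. I would keep your handling and treat the decline as real.

The next step is to move the sampling into the period when the drug is measurable. First plot each rat's existing data on a logarithmic concentration axis. If you have at least three, and preferably four or more, quantifiable points in a straight terminal segment after the peak, you may already have a usable estimate.

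Otherwise, repeat with samples before dosing and at about 0.25, 0.5, 1, 1.5, 2, 3, 4, 5, 6 and 8 hours. Roughly 150 µL of blood per draw totals under 2 mL, which is generally acceptable for a 300 g rat. Fit the terminal slope for each animal, excluding the peak and aiming to span at least two half-lives, then divide 0.693 by the magnitude of that slope. Leave late values below quantification out of this fit instead of entering zeros. If the measurable tail is still too short, lower the quantification limit with a more concentrated extract or targeted MS/MS.

Report the mean and spread across the six rats as the apparent terminal half-life after intragastric dosing. An intravenous arm is needed only if you also want to separate elimination from slow absorption.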